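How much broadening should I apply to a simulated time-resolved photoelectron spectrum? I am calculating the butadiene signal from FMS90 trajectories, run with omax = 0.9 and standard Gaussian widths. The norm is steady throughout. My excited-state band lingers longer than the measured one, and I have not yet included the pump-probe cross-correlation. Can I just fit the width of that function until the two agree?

Fix the width at the measured cross-correlation, and revisit your trajectories first. The band's intensity depends on excited-state population, so a fitted width could conceal an error in the dynamics.

The suspect is omax. In FMS90 it is both a floor on parent-child overlap at spawning and a ceiling on the back-propagated child's overlap with functions already present. A floor of 0.9 can block worthwhile spawns, just as a ceiling of 0.1 can. Your band could then linger despite a perfectly steady norm.

Regenerate the dynamics at 0.5, keeping your Gaussian widths and setting poptospawn no higher than 0.01. Use low-threshold trial runs to put csthresh at the leading edge of the coupling peaks, as its influence can be larger still. Since the advice to stay within 0.4 to 0.6 is empirical, try both endpoints on matching initial conditions and examine the rejected spawns if populations move.

Then recompute the spectrum and convolve it with the measured response. Any remaining mismatch may involve the surfaces, the ionization model or other dynamical approximations.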